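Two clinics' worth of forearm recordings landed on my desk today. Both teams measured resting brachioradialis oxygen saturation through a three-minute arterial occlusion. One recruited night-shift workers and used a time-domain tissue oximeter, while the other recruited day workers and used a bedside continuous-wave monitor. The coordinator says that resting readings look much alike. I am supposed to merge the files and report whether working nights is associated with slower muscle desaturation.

Each shift group has its own type of oximeter, and that alone could produce the expected result. On resting forearm, a time-domain system may fall around 4 points per minute where a clinical continuous-wave monitor falls around 10. I might have guessed the reverse from depth sensitivity, but the displayed rate depends on both sampled volume and algorithm. Similar baselines tell me little about slopes.

I will fit first-minute slopes and report the clinics separately. A device covariate cannot help, because device and shift coincide completely.

Next I will request recordings from the same volunteers on both machines, keeping the muscle fixed, noting fat thickness and confirming pulse loss. I will plot difference against mean throughout the test and look for clipping. If the gap changes with saturation, no constant offset will repair it.

I cannot just divide by 2.5, since evidence for that ratio is thin and specific to particular devices. Neither machine is established as more accurate. To answer the shift question, we need both kinds of worker measured on one instrument.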